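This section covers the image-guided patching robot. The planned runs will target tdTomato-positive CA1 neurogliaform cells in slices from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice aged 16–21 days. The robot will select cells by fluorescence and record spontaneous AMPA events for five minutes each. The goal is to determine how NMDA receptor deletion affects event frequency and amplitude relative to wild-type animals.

End every run with an NMDA/AMPA measurement, and group cells by the result. Fluorescence alone is insufficient, since about half of these labeled cells stay above 1 and only about a quarter have no synaptic NMDA current.

1. Queue twice the usual number of mutant cells, because only half will fall below 1.

2. Collect spontaneous events first, with inhibition blocked, because the later DNQX step abolishes them.

3. Stimulate stratum lacunosum-moleculare and save the AMPA peak at −70 mV. Apply 5 μM DNQX and save the NMDA peak at +50 mV. Lock the stimulus so that the peaks are comparable.

4. Separate cells at a ratio of 1. Those below it have more frequent events than escapers, and pooling obscures this.

5. Confirm small or absent NMDA currents in the low group, since enlarged AMPA currents also reduce ratios.

6. Include reporter-negative neurogliaform cells and wild-type animals, as escapers could have lost some receptors. If these three groups match and only the low group differs, report support for a cell-autonomous effect.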